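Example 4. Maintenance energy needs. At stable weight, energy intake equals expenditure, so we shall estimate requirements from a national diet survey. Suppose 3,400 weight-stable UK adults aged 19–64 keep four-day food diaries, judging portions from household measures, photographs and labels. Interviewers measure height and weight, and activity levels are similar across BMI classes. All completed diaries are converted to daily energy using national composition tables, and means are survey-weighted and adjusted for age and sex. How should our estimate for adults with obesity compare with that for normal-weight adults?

The intakes are self-recorded, and every completed diary is used, however implausible its total. Energy balance applies to what people habitually eat, but diarists omit snacks, underestimate portions and eat less while recording. A similar percentage shortfall in both groups would preserve their ranking. However, the shortfall tends to grow with BMI, so we must ask whether it is large enough to rival the true difference.

A larger body costs more energy to maintain and move. As a rough illustration, adults of similar height weighing 65 and 95 kg might have resting expenditures of 1,500 and 1,800 kcal per day. At a shared activity level of 1.6 times resting expenditure, they need about 2,400 and 2,900 kcal, a difference of around 20%.

Now suppose that the lighter group's diaries fall short by 20% and the heavier group's by 35%, both plausible figures. The recorded means become about 1,920 and 1,890 kcal. A real gap of 500 kcal has disappeared.

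Having 3,400 participants only makes this biased comparison more precise, and neither survey weighting nor adjustment for age and sex restores the missing food. We can expose the problem by dividing recorded intake by predicted resting expenditure. For our heavier group the ratio is about 1.05, far too low for people who maintain their weight while going about ordinary life.

Our estimate for adults with obesity will therefore probably be similar to, or even below, that for normal-weight adults, although their true requirement is several hundred kilocalories a day higher. To estimate maintenance needs, we should measure expenditure with doubly labelled water in a subsample, or predict resting expenditure from measured height, weight, age and sex and multiply by an appropriate activity factor.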